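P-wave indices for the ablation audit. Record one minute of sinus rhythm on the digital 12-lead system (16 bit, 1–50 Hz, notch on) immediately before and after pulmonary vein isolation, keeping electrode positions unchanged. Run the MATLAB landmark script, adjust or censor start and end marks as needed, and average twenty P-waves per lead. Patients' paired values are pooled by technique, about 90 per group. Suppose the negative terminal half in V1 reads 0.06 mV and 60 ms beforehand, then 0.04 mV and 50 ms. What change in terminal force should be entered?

Let's start with what we multiply. Terminal force is the depth of the negative terminal part in V1 times its duration, so we have 0.06 × 60 = 3.6 mV·ms before ablation and 0.04 × 50 = 2.0 mV·ms afterwards.

Could our hand-adjusted marks have made that difference? The P-wave fades gradually into the baseline, so we might allow roughly 5 to 10 ms of uncertainty. That moves each product by about 0.2 to 0.6 mV·ms. Even if the whole 10 ms shortening were a marking error, the shallower trough would still give a fall of 1.2. To erase the change at these depths, we would need a true duration of 90 ms afterwards, which is an implausible 40 ms mistake. Averaging twenty beats and pooling about 90 pairs shrinks random error further.

We should also consider the 1 Hz high-pass filter, which can add an undershoot after the positive lobe, roughly 0.01 mV for a typical wave. That matters against thresholds from diagnostic-bandwidth ECGs. However, both recordings share the filter and electrode positions, so much of the distortion is common to them, and the remainder is unlikely to explain our change.

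So we enter a decrease in terminal force magnitude of 1.6 mV·ms, from 3.6 to 2.0, or about 44%. That is 0.016 mm·s at standard gain. If the audit stores terminal force as a negative number, the same result is −3.6 to −2.0, a change of +1.6 mV·ms.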